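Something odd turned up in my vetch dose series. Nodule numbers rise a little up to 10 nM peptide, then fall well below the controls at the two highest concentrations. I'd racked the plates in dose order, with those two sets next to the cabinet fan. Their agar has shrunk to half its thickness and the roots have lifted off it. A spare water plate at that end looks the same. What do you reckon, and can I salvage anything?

The fan has almost certainly dried those plates out. Your water plate shows that the shrinkage needs no peptide, and roots that dry and lose contact with agar nodulate poorly. High doses might also inhibit nodulation, but you can't separate dose from position in this run.

You can keep the lower doses and their controls, provided their agar is still full thickness and the roots are in contact. Exclude dried plates by that criterion and report why. Treat the small rise up to 10 nM as provisional, because a milder drying gradient could run along the whole rack. If the spare water plate carried inoculated seedlings, count their nodules, as a similarly low number would support drying as the explanation. I wouldn't rehydrate the damaged plates, since their nodulation is already out of step.

Repeat the series, or at least water, 10 nM and the top two doses, with five or six plates each. Arrange them in blocks containing one plate per treatment in random order, away from the fan or behind a baffle. Pour a generous, measured volume of agar and seal every plate alike, leaving some gas exchange because trapped ethylene suppresses vetch nodulation. Keep the roots shaded too.

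Weigh the plates at the start and every few days to catch uneven drying early. If nodule numbers still fall on moist plates, you can believe the inhibition.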